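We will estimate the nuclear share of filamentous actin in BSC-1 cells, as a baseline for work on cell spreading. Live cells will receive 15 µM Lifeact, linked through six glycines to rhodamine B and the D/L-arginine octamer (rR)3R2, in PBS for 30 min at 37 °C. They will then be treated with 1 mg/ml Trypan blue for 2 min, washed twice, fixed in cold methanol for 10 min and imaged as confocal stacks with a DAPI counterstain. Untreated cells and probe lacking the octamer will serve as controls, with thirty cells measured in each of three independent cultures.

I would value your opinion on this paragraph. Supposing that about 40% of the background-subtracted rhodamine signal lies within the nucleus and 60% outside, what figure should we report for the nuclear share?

The measurement requires the probe to remain where it bound in life. Lifeact binds filaments weakly, with a dissociation constant of a few micromolar, and exchanges in roughly a second or less. Methanol permeabilises membranes and precipitates proteins, but does not crosslink a small peptide in place. It also disturbs the native actin surface that Lifeact recognises. Once freed, the probe can cross a cell in seconds, whereas fixation lasts 600 seconds, with rehydration and counterstaining still to follow.

The octamer then gives the probe another destination. A nucleus contains roughly 10^10 DNA phosphates, plus abundant nucleolar RNA. Even 15 µM probe throughout a 2 pl cell amounts to only about 2 × 10^7 molecules. Nuclear binding capacity thus exceeds the supply of this strongly cationic peptide many times over, and probe released from actin or endosomes can collect there. This could readily account for the whole 40%, especially as interphase nuclei normally contain very little filamentous actin.

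The controls would miss this. Untreated cells measure autofluorescence, while probe lacking the octamer barely enters and lacks the group that binds nucleic acids. Trypan blue quenches only external fluorescence.

No figure for the nuclear share of filamentous actin should be reported from these data. The 40% describes probe location after fixation, most likely dominated by redistribution, and the true share is probably far smaller. Formaldehyde fixation followed by fluorescent phalloidin would give a better baseline. Imaging the same cells before and after methanol, alongside a scrambled Lifeact carrying the octamer, would test the artefact directly.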